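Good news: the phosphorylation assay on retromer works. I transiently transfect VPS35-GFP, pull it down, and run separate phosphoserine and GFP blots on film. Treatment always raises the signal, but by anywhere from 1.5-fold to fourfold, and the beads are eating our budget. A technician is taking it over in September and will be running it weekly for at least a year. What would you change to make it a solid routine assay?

I'd replace transient transfection with a stable line, and film with a digital imager, since variable expression and film's narrow linear range probably explain much of that spread. Make a lentiviral VPS35-GFP pool, sort for near-endogenous expression, and check that it brings down VPS26 and VPS29. A knock-in is better if overexpression affects the response, but takes longer. Freeze plenty of vials and thaw afresh every two months.

Read phosphoserine and GFP on one membrane with two-color fluorescence, using primaries from different species and BSA in TBS. If phosphoserine is too faint, use camera-based ECL, then reprobe for GFP. Run a dilution series once to establish the linear range.

For cost, titrate the beads, as 5 to 10 µL of slurry is often enough. For a year of weekly runs, I'd express the GFP nanobody in E. coli and couple it to NHS-activated Sepharose. A liter or two of culture should cover the year.

Fix the seeding density, treatment time and lysate amount, add phosphatase inhibitors fresh, and reserve one phosphoserine antibody lot. Put aliquots of a large treated and untreated batch on every gel to catch drift. Confirm once that lambda phosphatase removes the signal, then have the technician do three runs alongside you and set pass limits from those.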